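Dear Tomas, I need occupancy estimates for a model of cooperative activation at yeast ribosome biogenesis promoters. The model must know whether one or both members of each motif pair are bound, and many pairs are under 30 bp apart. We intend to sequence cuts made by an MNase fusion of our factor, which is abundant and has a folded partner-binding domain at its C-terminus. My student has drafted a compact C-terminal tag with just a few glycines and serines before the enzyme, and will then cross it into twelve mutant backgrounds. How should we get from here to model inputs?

These data arise when calcium activates a nuclease tethered to one end of a bound protein. It cuts whatever accessible DNA it can reach from that end, so the signal depends on geometry as well as occupancy. Your partner-binding domain may hold the terminus well away from DNA. With the compact tag, occupied sites could then look empty, and your model would inherit the error.

1. Replace the draft with the established linker of about 33 residues, followed by MNase residues 83–231. Retain the triple FLAG and cloning residues, because they contribute reach. Shortening does not reliably sharpen cuts, and on a flexible tail it does very little.

2. Look at the predicted structure between the binding domain and both termini. If you need a pattern that separates pairs better, tag the N-terminus. Reach is a plausible rather than proven explanation, drawn from few proteins, so your student can test the compact tag alongside the long one.

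3. Hold the twelve crosses until a gel shows calcium-dependent cleavage. Your fusion should smear genomic DNA by roughly 2.5 minutes, while free nuclear MNase hardly does. An intact fusion in a healthy strain may still fail this test.

4. Run a time course spanning 10–60 seconds. Take the point with the best contrast at known sites, usually 30–40 seconds. Longer digestion, over minutes, brings in background and weak motifs.

5. Scale each base's fragment-end count by genome size divided by mapped fragments. Subtract the free MNase track, scaled in the same way.

6. Align strong, isolated motifs in one orientation and average their signal. This is your template for a single bound site, which may have as many as three peaks.

7. Interpret each pair with that template, and validate representative pairs by mutating each motif in turn. Give the model these site-level relative signals, since counting peaks could turn one bound site into an apparent cooperative pair.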